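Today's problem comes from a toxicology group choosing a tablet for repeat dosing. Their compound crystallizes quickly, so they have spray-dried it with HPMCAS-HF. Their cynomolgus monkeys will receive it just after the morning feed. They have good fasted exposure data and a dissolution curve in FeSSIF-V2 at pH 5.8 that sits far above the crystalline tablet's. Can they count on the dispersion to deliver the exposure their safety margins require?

They can't yet, because they have sampled only the favorable end of the conditions this tablet will meet. A fed monkey's intestine is reported to run from about pH 5 to 6. Toward the bottom of that range, HPMCAS-HF hardly dissolves. The drug waits in a wet matrix, where it can crystallize, and you cannot count on higher pH downstream to recover the loss.

So here is the step that matters most. Make FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, changing nothing else. Run each separately in triplicate, with FaSSIF for the fasted comparison and the crystalline tablet as your control.

Measure crystalline solubility, Cs, in every medium, and convert each dissolved concentration, C, to S = C/Cs. Load at least about twice Cs, or you could miss a failure to supersaturate. Follow finished tablets for about five hours at 75 rpm, since 150 rpm can conceal gelling and slow disintegration.

In a separate run, put tablets through gastric medium first. A fed stomach can take five hours to empty, and one hour can be enough for crystals to form. Examine the leftover solids by powder X-ray diffraction or microscopy to tell delayed release from crystallization.

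Now read all the curves together. If S stays near or below 1 at pH 5.0–5.5 while the control ignores pH, warn the toxicologists that feeding may lower AUC and Cmax and make the peak much later and more variable. Crystals strengthen that warning. Supersaturation at every pH makes the choice safer.

The evidence behind this is thin, and the pH explanation is unconfirmed in animals, so you have identified a risk of unknown size. Check it with a fed/fasted crossover of both tablets, sampling to 48 hours with points between 8 and 24. A delay far beyond the control's points to the formulation.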